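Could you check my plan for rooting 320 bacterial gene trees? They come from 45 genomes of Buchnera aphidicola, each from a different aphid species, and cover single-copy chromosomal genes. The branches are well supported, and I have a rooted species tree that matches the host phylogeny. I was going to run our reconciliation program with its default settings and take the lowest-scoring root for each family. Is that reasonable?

Buchnera lives inside specialized aphid cells and passes from mother to offspring, so its chromosomal genes have essentially no history of exchange between host lineages. The match between your bacterial and host trees fits that way of life.

Default reconciliation becomes a concern in families shaped by horizontal transfer. There, a higher transfer cost improves the roots, and heavy transfer pushes them toward the tips, making minimal ancestor deviation rooting the better choice. Your genes are vertically inherited and your trees are well supported, so go ahead as planned.

Map each sequence to its genome, and keep the default costs of 1 for loss, 2 for duplication and 3 for transfer. Score every branch as a candidate root and take the cheapest, recording any ties. A single-copy tree that agrees with the species tree will simply be rooted at the deepest species split it spans. If an occasional family appears to need a transfer, inspect its alignment, since fast evolution and AT-rich sequences can produce a misplaced branch.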